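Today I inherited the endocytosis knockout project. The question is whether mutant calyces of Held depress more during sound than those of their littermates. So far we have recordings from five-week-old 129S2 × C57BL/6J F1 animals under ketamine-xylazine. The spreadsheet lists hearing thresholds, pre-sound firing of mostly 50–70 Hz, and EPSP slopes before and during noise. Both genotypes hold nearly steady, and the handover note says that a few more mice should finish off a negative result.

Firing at 50–70 Hz before any sound means that these terminals never get a rest. That is typical of this cross, and at least double what I'd expect from C57BL/6J. The baseline is probably depressed already, leaving little for noise to add in either genotype. I can't call this negative, and more hybrids are unlikely to settle it.

I need knockout and wild-type littermates on pure C57BL/6J, aged 30–60 days, with normal auditory brainstem responses. I'll log spontaneous firing for every cell and plan on just one in three falling under 20 Hz.

For each cell, I'll deliver 400 ms of broadband noise at 80 dB SPL and divide the mean maximum EPSP slope in the last 50 ms by its pre-sound value. I'll plot that against resting rate and test the slow and fast groups separately, because combining them could bury an effect. Resting and driven rates must also be comparable between genotypes.

Support for switching strains is modest, and tonic depression is an inference. My first check is whether quiet wild-type cells actually sink to about 60%.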